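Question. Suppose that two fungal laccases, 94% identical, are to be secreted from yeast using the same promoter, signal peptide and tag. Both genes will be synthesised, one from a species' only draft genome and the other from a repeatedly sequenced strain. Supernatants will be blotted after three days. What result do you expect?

Model answer. One design depends on a sequence that nobody has confirmed. Made-to-order DNA preserves the faults of its source, and percentage identity hides them, because it weights an essential residue like any other.

The yields therefore cannot be assumed equal. If the draft misreports a critical residue, that laccase may be scarce and be wrongly rejected as a poor secretor. This is only a possibility, suggested by rhesus lymphocryptovirus glycoprotein H. Its RefSeq sequence stays in frame through a probable assembly error near residue 614, yet loses a cysteine and expresses severely worse.

Sequence the draft-derived gene afresh from the same fungal strain. Align the old and new translations with several laccases, inspecting each disagreement, particularly around gaps and conserved cysteines. If they differ, favour the version backed by reads and conservation, and express both beside the other laccase to see whether the disputed segment changes yield.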